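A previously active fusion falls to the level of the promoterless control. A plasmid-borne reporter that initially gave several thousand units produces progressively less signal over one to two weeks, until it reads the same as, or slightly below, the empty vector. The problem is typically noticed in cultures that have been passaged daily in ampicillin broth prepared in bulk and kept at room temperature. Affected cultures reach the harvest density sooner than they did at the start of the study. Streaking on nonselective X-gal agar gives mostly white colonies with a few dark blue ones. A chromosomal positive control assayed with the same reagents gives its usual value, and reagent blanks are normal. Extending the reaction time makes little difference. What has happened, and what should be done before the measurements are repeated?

The cultures have almost certainly been overtaken by plasmid-free cells. Ampicillin decays in broth at room temperature, and beta-lactamase destroys the remainder, so cells that lose the burdensome reporter outgrow the rest. This explains the faster growth and mostly white colonies, while the few dark blue colonies retain an active fusion.

To confirm, patch about 20 white colonies onto fresh ampicillin agar. Failure to grow indicates plasmid loss. Growth suggests a deleted or mutated reporter, which should be checked by digestion or sequencing.

Before repeating the measurements:

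- Discard the passaged cultures and old broth. Restreak the original frozen stock on selective X-gal agar, or retransform with verified plasmid.
- Start each experiment from fresh blue colonies, with one overnight culture and no serial passage.
- Add antibiotic from frozen stock on the day of use, preferably the more stable carbenicillin at 100 micrograms per mL.
- Pellet and resuspend the starter in fresh medium to reduce beta-lactamase carryover.
- Check retention at harvest by plating on nonselective X-gal agar, where nearly all colonies should be blue.

Measurements made during the decline should be excluded because they underestimate promoter activity. If instability persists, move the fusion to a lower-copy vector with kanamycin selection, or into the chromosome.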